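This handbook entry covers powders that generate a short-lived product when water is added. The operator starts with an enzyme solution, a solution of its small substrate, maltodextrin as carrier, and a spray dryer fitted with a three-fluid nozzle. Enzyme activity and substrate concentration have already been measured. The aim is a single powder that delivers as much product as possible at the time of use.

1. Route substrate through the inner channel, because small molecules probably migrate toward the slow-drying core anyway.
2. Route enzyme through the outer channel, because the surface solidifies first. Placing it inside for protection invites reaction during drying and can forfeit more than 20% of the yield.
3. Keep the outlet at or below 50 °C, so that enzyme damage remains the lesser risk.
4. For any pair besides alliinase and alliin, dry both arrangements and assay after rehydration. Fragile enzymes, slow reactions, or similarly sized reactants may erase the advantage.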